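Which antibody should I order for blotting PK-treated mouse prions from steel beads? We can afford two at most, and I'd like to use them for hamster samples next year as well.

I'd order Sha31 as your main antibody and SAF32 as the second. Both recognise mouse and hamster PrP, so they will cover next year too.

- Sha31 binds within the PK-resistant core, at about residues 145 to 152, and is very sensitive, which matters with the little that comes off beads. It sees both full-length and truncated PrP, so use it for all your quantification. Start around 0.1 to 0.2 µg/ml overnight at 4 °C and titrate.
- SAF32 binds the N-terminal octarepeats, which PK normally removes. It should be blank on digested homogenate, and it tells you whether PrP surviving on the beads has kept its N-terminus. That is useful because material dried on steel may not trim as it does in solution. Start around 0.5 to 1 µg/ml.

If Sha31 is hard to get, 6D11 or SAF83 is a good core antibody for both species. If you will mainly be scoring cleaning as positive or negative, 6D11 is also a sensible second purchase instead of SAF32, since a different core epitope lets you confirm faint bands. If the money stretches to only one, buy Sha31. Avoid 3F4, which is excellent for hamster but does not recognise wild-type mouse PrP.

These are all mouse monoclonals, so an anti-mouse secondary can pick up immunoglobulin from mouse brain at about 25 and 50 kDa, and the light chain sits right among the PrP bands. Run a secondary-only blot once, and switch to an Fc-specific secondary if it shows up. PK itself runs near 29 kDa and can give a stray band, so include a PK-only lane too.

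For the first blot, run infected and normal brain, each with and without PK, both as homogenate and from beads. Image the whole 17 to 40 kDa region so that you catch any untrimmed PrP. Ask the suppliers for trial sizes, and freeze the stock in small aliquots if the datasheet allows.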